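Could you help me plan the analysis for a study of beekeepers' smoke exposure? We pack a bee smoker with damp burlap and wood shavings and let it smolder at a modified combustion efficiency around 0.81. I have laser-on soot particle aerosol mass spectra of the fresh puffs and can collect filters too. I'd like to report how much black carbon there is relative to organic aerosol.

Build your black carbon estimate from C₁⁺, C₂⁺, C₃⁺ and C₄⁺ alone. With smoldering fuel, including heavier clusters can overstate it about tenfold, most likely because the laser turns organics into char. Even the conventional five-ion sum is risky, as C₅⁺ is the worst offender.

Recalculate your relative ionization efficiency for those four ions. Divide their summed nitrate-equivalent mass by that value and by collection efficiency, then by organic aerosol from the same laser-on puffs.

Evidence across fuels is sparse, so collect those filters and compare your ratio with thermal-optical elemental carbon/(1.8 × vapor-corrected organic carbon).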